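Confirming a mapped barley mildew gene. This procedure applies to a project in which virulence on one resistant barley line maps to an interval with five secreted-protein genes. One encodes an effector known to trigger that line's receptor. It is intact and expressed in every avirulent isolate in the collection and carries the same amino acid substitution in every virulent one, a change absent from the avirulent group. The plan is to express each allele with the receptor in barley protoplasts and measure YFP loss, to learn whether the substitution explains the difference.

1. Compare the trigger's position and variation with the phenotype, because this determines the layout. When a trigger lies outside the interval and is intact and expressed in both groups, the locus may encode a suppressor, which pairwise tests miss. Here the trigger is inside the interval and its variation tracks virulence, so the ordinary pairwise design is the right start.
2. Prepare reporter-only, receptor-only and effector-only wells. These separate recognition from death caused by a single component.
3. Combine the receptor with each effector allele separately. Make up total DNA with GUS plasmid so that unequal loading cannot masquerade as an allele difference.
4. Repeat with independent protoplast preparations, since cell quality affects fluorescence.
5. Check that both effector proteins accumulate. A protein that is scarce can fail to kill even if the receptor is able to detect it.
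6. Read the comparison as usual. If both proteins are present and only the avirulent allele causes receptor-dependent death, conclude that the substitution escapes recognition in this assay, and take that gene forward.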